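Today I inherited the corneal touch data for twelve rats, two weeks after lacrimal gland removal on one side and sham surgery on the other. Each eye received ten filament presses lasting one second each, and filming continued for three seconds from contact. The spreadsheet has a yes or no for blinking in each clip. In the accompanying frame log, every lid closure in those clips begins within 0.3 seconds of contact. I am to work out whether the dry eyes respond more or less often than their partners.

The usual score is the percentage of touches with any blink, and its weakness is that it lumps blinks under pressure together with blinks after the filament lifts. That matters when a tear-deficient eye stays open during the press but closes on release, as can happen a week after gland removal. A reduced pressure response can then pass for hypersensitivity.

Could that be happening here? The filament stayed on for a second, and every closure began within the first 0.3 seconds. The camera ran for two more seconds after withdrawal, so it would have caught release blinks, and there were none. Each yes in this spreadsheet is already a pressure response, and rescoring would return the same numbers.

I will use the sheet as it stands. For each eye, I will divide the touches with a blink by the valid touches and multiply by 100. Then I will compare dry and sham eyes as pairs, with the rat as the unit, and report the difference with its confidence interval.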